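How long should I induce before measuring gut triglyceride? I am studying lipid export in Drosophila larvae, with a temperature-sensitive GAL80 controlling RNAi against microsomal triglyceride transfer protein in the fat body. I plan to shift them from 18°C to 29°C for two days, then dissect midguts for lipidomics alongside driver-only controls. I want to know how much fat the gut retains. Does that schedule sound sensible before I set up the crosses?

Keep the two-day induction, so that the RNAi has time to deplete the existing protein, and dissect as planned.

Long induction becomes a problem when export is blocked with dominant-negative dynamin in enterocytes. Those guts fill with droplets over 3–6 hours and lose much of that load by 24, possibly because uptake eventually suffers as well. They need harvesting at around 6 hours.

Your construct targets microsomal triglyceride transfer protein. Its depletion interferes with lipoprotein production and causes sustained retention in the gut, as does depletion of lipophorin or lipid transfer particle. You have no brief peak to catch, and cutting the shift to a few hours could leave you with too little knockdown.

Give the driver-only controls the same two days at 29°C and match the larvae by developmental stage. Confirm the knockdown, and stain a few siblings with Nile red to see the retention. Measure total triglyceride in spare guts to choose the amount of internal standard, then normalise your lipidomics to polar lipid and compare the genotypes.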